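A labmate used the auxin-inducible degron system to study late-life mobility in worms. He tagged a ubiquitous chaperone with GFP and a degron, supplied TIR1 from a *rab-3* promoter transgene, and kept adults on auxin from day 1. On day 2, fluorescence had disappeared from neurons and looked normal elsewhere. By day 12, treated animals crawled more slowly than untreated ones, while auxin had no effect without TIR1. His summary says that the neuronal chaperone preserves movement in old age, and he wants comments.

A promoter's tissue pattern can shift as a worm ages, and *rab-3* transgenes can begin expressing in the intestine around adult day 5. Degradation follows TIR1 wherever it is made, so these animals may have lacked intestinal chaperone for a week before scoring. The day 2 images precede that window, and worms without TIR1 cannot expose a leak from the TIR1 transgene.

The evidence for this drift comes from a few reporter and RNAi lines. Whether his construct behaves the same way needs checking, as follows.

1. He should follow a reporter for the promoter on days 1, 5, 10 and 12, especially in the posterior gut. Nontransgenic worms of matching age will show how much signal is autofluorescence.
2. He should test for degradation in intestine, hypodermis and muscle in the experimental strain, with a strain expressing TIR1 throughout the body as a positive control. An amount of TIR1 too low to see may still be active.
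3. Most importantly, he should extend that measurement to old animals, quantifying the tagged chaperone inside and outside neurons with and without auxin through day 12. Gut signal that falls with auxin would show that depletion has spread.
4. He should take the line lacking TIR1 through the same imaging. Its unchanged movement already argues against an effect of auxin itself.
5. He should deplete the chaperone with an intestinal TIR1 driver and score movement on day 12. Similar slowing would mean gut depletion could explain the phenotype, though neurons might also matter. Normal movement despite verified depletion would support his reading.

The summary can single out neurons once depletion proves confined to them throughout the experiment, or other tissues are independently excluded. Until then, it should say that the chaperone is required in TIR1-expressing cells, which may include the aging intestine.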